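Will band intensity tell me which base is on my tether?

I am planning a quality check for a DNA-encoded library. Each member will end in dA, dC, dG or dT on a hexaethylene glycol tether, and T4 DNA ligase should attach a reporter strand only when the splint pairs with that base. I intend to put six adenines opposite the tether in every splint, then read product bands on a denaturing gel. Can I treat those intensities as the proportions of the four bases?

Those six adenines are the first thing I would question. With tethered dC at a short model junction, they give roughly 10 to 40 times less product than six thymidines, so a faint band could simply reflect your splint. Two thymidines are the usual choice, but a library with other bases needs checking.

Using each tethered base separately, compare two- and six-base spacers of thymidine and adenine in duplicate at 2, 6 and 20 hours. Use 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and reporter, 4 µM ligase and at most 33 µM ATP at 20°C. Quantify substrate, adenylate and product.

Include mismatched splints, because dT can ligate substantially opposite G with two thymidines. Two adenines suppress that error, although at six hours you should expect matched dA and dT to give roughly a quarter as much product as dC and dG.

Keep two thymidines if they lead with good yield and reject mismatches. Otherwise, screen one to eight thymidines alongside two adenines. Choose on both criteria, and calibrate each base before converting intensities into proportions.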